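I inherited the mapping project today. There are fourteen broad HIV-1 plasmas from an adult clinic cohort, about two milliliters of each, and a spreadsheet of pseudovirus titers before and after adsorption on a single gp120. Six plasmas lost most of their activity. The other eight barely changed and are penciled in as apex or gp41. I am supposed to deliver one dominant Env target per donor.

What do those eight results actually tell me? Only that this preparation failed to capture the neutralizing antibodies. N332-supersite responses can do that too, possibly because they favor trimers or need glycans the recombinant protein lacks. If I accept the penciled labels, I could misfile about half of the N332 donors.

My first call on the plasma is therefore supersite knockouts for all fourteen. I need doubles as well as singles, because a nearby glycan may cover for a missing one. I will look for titer losses against matched parents in more than three pseudovirus backgrounds, preferably of different subtypes. Kifunensine-grown virus could support glycan involvement, but would not locate it.

I should also extend the adsorption to several neutralized strains, using each gp120 separately for three or four rounds. Control ID50 over treated ID50 must exceed two to count, and I will score it across clades. Weak depletion makes only the CD4-binding site unlikely, and even that is tentative. Strong depletion leaves apex and interface open.

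Apex mutants can share the knockout runs. Position 160 alone would miss responses, so I will include 166, 169 and 171. Anything unexplained goes on to interface mutants.

For the membrane-proximal region, an HIV-2 chimera hit is too weak, so I want peptide competition against HIV-1. Similarly, I will accept the CD4-binding site if a resurfaced core competes neutralization, but not on binding alone.

Then I will read everything together, assigning targets by median titer loss and fraction of viruses affected. Consistent knockouts beat failed adsorption. Some donors may have to stay mixed or undefined, and conformational effects mean proof needs isolated antibodies.

Other groups do not all see this resistance to depletion. I will list both results for each donor to learn whether it happens here.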